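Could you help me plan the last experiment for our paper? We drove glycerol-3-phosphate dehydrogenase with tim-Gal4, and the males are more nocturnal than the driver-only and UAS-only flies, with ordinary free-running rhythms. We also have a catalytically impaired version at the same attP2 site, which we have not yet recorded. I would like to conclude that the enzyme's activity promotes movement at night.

Your most important addition is a pair of unrelated proteins. These can change day/night activity under tim-Gal4 while the clock runs normally, and that could explain your whole phenotype. Your present controls cannot show it, since neither makes a driven protein.

Obtain UAS-lacZ and UAS-luciferase at attP2, matched for background, copy number and preferably vector. Set up nine genotypes: the four driven constructs, their four outcrossed UAS lines and the outcrossed driver. Monitor about 32 males of each together for five days in light-dark and at least four in darkness.

For each lighting condition, compute (D − N)/(D + N) per fly from mean day and night activity, then run ANOVA with Tukey's test. The dehydrogenase must differ consistently from lacZ, luciferase and its parents, beyond any differences among UAS-only lines. If the unrelated proteins mimic it, you have no evidence of specificity.

Then consider catalysis, which also requires a difference between wild type and mutant at comparable protein levels. The mutant alone is insufficient, because a shared phenotype could mean residual activity, binding or expression burden.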